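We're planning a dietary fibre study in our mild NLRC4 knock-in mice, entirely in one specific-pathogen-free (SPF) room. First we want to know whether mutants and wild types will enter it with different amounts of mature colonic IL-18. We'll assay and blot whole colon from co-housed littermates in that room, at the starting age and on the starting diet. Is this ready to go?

Your controls share an outside stimulus for the thing you're measuring, which can make a real effect look small. Gut commensals induce IL-18 in both genotypes and probably hide mild inflammasome overactivity. Someone asking whether the mutation raises maturation by itself would therefore need germ-free groups beside the SPF ones.

That mistake arises only when similar levels are taken to mean an inactive mutation. You want the levels with which these animals will begin, in this room, and the microbial contribution belongs in that number. If it evens out the genotypes, then they really do start out alike.

Go ahead as planned. Match for sex, normalise to tissue weight or protein, distinguish the 18 kDa mature band from the precursor, and report the starting difference with its confidence interval.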